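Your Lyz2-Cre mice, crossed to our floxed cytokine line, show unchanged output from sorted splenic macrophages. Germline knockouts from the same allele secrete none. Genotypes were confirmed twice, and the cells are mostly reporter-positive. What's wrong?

Most likely your cytokine allele is incompletely deleted. Lyz2-Cre is inefficient in splenic macrophages, and Rosa26 reporters often recombine more readily than other loci, so reporter-positive cells can retain the gene.

Run qPCR for the floxed exon on DNA from sorted reporter-positive cells, using Cre-negative and germline knockout cells as standards.

1. If much of the exon remains, breed flox/null mice so Cre has only one allele to delete. Homozygous Cre can also help, but eliminates lysozyme M.
2. If deletion is high, contaminating cells or a few escapers may supply the cytokine. Tighten the sort, check intracellular staining, and dilute supernatants to exclude assay saturation.

Peritoneal macrophages make a good positive control for deletion. If splenic deletion stays poor, try Fcgr1-Cre, or Vav1-iCre if deletion throughout blood lineages is acceptable. Switching drivers doesn't always help, since efficiency varies with the allele, so repeat the qPCR. Until loss is near complete, a normal phenotype in these mice won't show that the macrophage cytokine is dispensable.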